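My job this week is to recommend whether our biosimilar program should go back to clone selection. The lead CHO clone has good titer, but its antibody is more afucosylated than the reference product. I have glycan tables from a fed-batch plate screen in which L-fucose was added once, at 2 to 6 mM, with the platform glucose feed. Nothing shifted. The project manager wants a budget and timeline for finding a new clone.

That budget assumes feeding cannot fix this clone, and these tables cannot establish that. Fucose can do nothing as a bolus over full glucose and still work as a substantial part of the feed. I will record it as inactive under the tested regimen and request one more run first.

From day 4, every sugar feed will have 0, 8, 17, 33 or 67% of its glucose mass exchanged for fucose. I will follow viability, osmolality and residual glucose, cutting the fraction if glucose is exhausted. My readout will be total afucosylated minus high-mannose glycans, normalized to controls afterward. I want the lowest share that meets our range, since heavy replacement can sacrifice roughly a fifth of the titer.

I cannot promise success, because findings elsewhere are inconsistent and the ratio may matter less than dose or timing. Wells on the same fucose schedules with full glucose will check that.

My memo will make the new clone budget conditional. If fucose works and the result holds in pH-controlled bioreactors, we can keep this clone.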